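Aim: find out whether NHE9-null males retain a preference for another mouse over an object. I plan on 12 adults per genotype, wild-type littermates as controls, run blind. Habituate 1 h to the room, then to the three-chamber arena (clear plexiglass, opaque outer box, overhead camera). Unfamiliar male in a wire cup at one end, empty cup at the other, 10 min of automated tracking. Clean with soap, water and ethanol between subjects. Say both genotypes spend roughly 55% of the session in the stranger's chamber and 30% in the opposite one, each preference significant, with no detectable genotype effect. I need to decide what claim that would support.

The obvious reading is that the nulls remain sociable. A shared liking for one end could mimic this, but only if the stranger consistently occupied that end and the bias approached two to one. That is unlikely in a symmetrical arena screened from room cues and cleaned between subjects, and alternating the stranger's side within each genotype removes the possibility at no cost.

The result would support the claim that NHE9-null males retain a preference for an unfamiliar male over an empty cup, with no detectable difference from wild-type littermates. With 12 per genotype, I can say that the preference is present, without claiming that its strength is identical.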